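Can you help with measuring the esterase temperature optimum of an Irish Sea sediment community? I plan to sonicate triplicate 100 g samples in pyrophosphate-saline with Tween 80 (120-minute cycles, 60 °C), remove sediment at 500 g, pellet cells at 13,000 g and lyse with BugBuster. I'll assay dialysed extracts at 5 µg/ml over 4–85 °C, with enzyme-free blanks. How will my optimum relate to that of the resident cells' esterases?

Consider what an esterase goes through here. It starts in a cell living at roughly 8–15 °C, then spends at least two hours at 60 °C. Many cold-adapted enzymes unfold within minutes at that temperature and aggregate irreversibly, and their cells cannot replace them because they are being killed too. Heat and sonication also rupture cells, releasing enzymes into the supernatant you discard after the 13,000 g spin. Cooling and dialysis will restore little, so your extract will be enriched in heat-stable or readily refolding esterases.

Uneven detachment and lysis could also favour some organisms, but that would need to correlate strongly with thermal behaviour to shift the optimum much. It is probably minor beside the heating, which selects directly on the property you are measuring. Normalising to 5 µg/ml and subtracting blanks cannot recover the missing activity.

Your optimum will most likely be substantially higher than that of the resident esterases, perhaps by ten degrees or more as a rough estimate, and activity may be weak. Detach cells with short sonication pulses on ice and keep the later steps cold. Heating a portion of that extract at 60 °C for two hours and comparing the curves will indicate the size of the bias.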